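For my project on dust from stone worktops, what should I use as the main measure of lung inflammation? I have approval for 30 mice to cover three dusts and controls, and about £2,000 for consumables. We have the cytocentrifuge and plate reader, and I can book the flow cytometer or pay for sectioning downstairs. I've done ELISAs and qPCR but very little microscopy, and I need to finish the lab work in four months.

I'd use the total number of neutrophils in lung lavage. It is the standard, sensitive measure for silica-containing dusts, costs little, and needs only microscopy that you can learn in a few afternoons.

Use five groups of six: vehicle, your three dusts and a reference quartz such as Min-U-Sil 5 or DQ12. Stick to one dose and time. About 1 mg of respirable dust in 50 µL by aspiration, harvested at seven days, is a reasonable start if your approval covers it. Check particle size and endotoxin, and handle dry dust in containment.

Lavage three times with 0.8 mL of cold PBS, count total cells by haemocytometer and cytospin about 50,000. Stain with Diff-Quik, classify 300 cells on coded slides and multiply the neutrophil fraction by the total. Practise on surplus mice, and have someone experienced check your first slides.

Keep the first wash's supernatant for total protein, LDH and a CXCL1 or IL-1β ELISA. Allow roughly £300 for counting, £900 for assays and £500 for sectioning one fixed lung per mouse, freezing the other for qPCR. Aim to harvest by month two.

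Flow is better if nobody can teach you differentials, but antibodies would eat into the budget and dust alters scatter. Histology should lead only if your question is fibrosis, which needs at least a month after dosing.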